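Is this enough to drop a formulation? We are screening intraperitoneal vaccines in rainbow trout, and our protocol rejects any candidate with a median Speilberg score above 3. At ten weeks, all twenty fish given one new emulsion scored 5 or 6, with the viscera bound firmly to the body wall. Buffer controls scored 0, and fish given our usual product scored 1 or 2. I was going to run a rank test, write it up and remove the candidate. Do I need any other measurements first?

You have enough to reject it.

Extra measurements become essential when someone wants to treat a low Speilberg score as evidence of safety. The scale chiefly follows adhesions and brings in pigmentation only at its top two grades. A trout with free organs can therefore score well while carrying pigment, abdominal fluid or microscopic fibrin. In that situation you would grade pigment apart from adhesions, check for fluid and examine sections.

Your candidate's fish all scored 5 or 6, so there is no reassuring low score for damage to hide behind. The scale has detected severe adhesions, which is the job it was designed for, and your buffer controls show that injection alone does not explain them. Finding fluid or fibrin would only add to the case, and finding neither would not rescue the emulsion.

Go ahead with Kruskal–Wallis across the three groups, followed by Dunn's test for the pairs. Show how many fish fell in each grade, state that the candidate exceeded your preset limit at ten weeks, and take it out of the screen.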